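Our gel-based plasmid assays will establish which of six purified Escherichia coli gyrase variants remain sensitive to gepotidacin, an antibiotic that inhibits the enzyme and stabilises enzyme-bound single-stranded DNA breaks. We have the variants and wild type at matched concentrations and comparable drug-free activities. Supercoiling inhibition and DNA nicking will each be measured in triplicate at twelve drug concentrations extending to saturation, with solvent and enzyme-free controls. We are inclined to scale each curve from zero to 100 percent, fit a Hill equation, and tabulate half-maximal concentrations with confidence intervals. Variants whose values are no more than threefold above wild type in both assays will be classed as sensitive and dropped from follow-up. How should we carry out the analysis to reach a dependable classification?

Scaling each curve to its own extremes keeps the concentration at which a response occurs but discards its size. Suppose wild type nicks 60 percent of the plasmid at saturation and a variant nicks 6 percent, both with the same midpoint. After scaling, they would look identical, although the variant produces a tenth of the damage. Likewise, a variant whose supercoiling falls by only 30 percent would appear fully inhibited. This is physically plausible, because a mutation can preserve drug binding while changing how well the bound drug holds DNA in the cleaved state. Requiring both assays to agree would not protect you, since both would lose the same information.

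Differences in the amount of active enzyme could also shift midpoints or plateaus, but your matched concentrations and comparable activities make that an unlikely explanation for large changes. Nicked plasmid in the starting material, or a contaminating nuclease, could imitate drug-induced breaks. Your enzyme-free and solvent lanes reveal those contributions, so ordinary background subtraction deals with them.

Sampling noise matters mainly near the threefold boundary. Twelve concentrations reaching saturation in triplicate should define a substantial response well. A shallow response, however, gives an uncertain midpoint, and stretching it to 100 percent makes it look more convincing than it is.

I would therefore fit the Hill equation without scaling each curve to its own maximum, leaving the plateau free. Express nicking as the background-corrected fraction of total DNA in the lane, and supercoiling relative to that enzyme's solvent control. Report both midpoint and maximal effect against wild type, with confidence intervals. Drop a variant only if, in both assays, the interval for its midpoint ratio stays below three and its maximal effect lies within a margin of wild type that you set beforehand. I cannot say whether any of your six has a reduced plateau, but I am sure that midpoints alone would risk discarding exactly that kind of resistant enzyme.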